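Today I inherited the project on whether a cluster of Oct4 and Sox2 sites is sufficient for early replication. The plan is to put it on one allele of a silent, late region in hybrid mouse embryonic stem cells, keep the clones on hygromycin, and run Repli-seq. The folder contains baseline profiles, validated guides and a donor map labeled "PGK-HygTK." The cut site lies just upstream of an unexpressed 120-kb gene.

First I need to find out which PGK that label means. I will sequence the promoter and align it to both species. If it is mouse, I will replace it with human, since the mouse version can produce the very shift toward early replication that I would be crediting to the cluster. Human PGK seldom does that when it makes a short message.

The neighboring gene is my other worry. Driving something that long, human PGK could advance the region too. I will face the cassette away from it and keep a polyA signal directly after HygTK. Nobody knows a universally safe transcript length, so I also need clones with the cassette alone.

My readout will be allelic log2(early/late) in 50-kb bins from replicate cultures. I will subtract the untouched homolog from the edited allele, then subtract the parental gap between those alleles, testing each bin and the domain average.

Allele-resolved nascent RNA from control and cluster lines will reveal any leakage past the terminator. Should the control shift, I will rebuild or excise the cassette. Should the cluster increase transcription, I will remove the marker and measure again before calling the cluster sufficient.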